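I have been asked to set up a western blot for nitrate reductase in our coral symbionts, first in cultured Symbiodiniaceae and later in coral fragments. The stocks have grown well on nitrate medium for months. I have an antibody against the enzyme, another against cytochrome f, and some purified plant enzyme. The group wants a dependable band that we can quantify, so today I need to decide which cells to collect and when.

What matters most is that I starve the cells of nitrogen, give nitrate back in the light, and harvest within hours. Nitrate reductase (NR) builds up on resupply, whereas our steadily growing stocks may show none. Perhaps a tiny pool meets their needs, though that is untested.

I will save a replete sample and move at least three exponentially growing cultures into nitrogen-free medium for four days. After taking a depleted baseline, I will split each among 500 μM nitrate, 500 μM ammonium and no nitrogen. The nitrate flasks must stay free of ammonium, which suppresses the signal. Everything goes under about 150 μmol photons per square metre per second, with harvests at three and six hours. I must process cells promptly, since the band disappears within hours of nitrate removal. These timings rest on few strains, so I will pilot them for a low baseline and a repeatable rise.

The corals will need two weeks without feeding, 24 hours in nitrogen-depleted seawater, and then 50 μM nitrate, well above reef levels. Sampling at zero, three and six hours should catch a weak band at three that then fades. Freshly isolated symbionts should give more signal. I cannot count on unenriched seawater as a negative control.

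Each gel gets purified plant NR and an induced culture extract. I will subtract background and divide the band near 110 kDa by cytochrome f near 32 kDa. A blank standard sends me back to the blotting procedure. A good standard beside blank induced cells sends me to induction, extraction and antibody recognition. If all controls work, an empty replete lane probably means low abundance.

Finally, I will confirm identity by peptide competition or mass spectrometry. Transcripts cannot verify induction because they often stay flat, and any claim I make about assimilation will need activity or isotope measurements.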